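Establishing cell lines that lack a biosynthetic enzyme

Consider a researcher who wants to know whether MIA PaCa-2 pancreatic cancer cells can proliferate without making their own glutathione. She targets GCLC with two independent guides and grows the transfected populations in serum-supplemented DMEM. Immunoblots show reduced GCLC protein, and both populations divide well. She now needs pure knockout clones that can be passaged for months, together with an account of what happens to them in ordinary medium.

Because GPX4 uses glutathione (GSH), ferroptosis protection seems the natural way to keep these cells alive. However, GCLC-null pancreatic cancer cells die largely by apoptosis, without accumulating lipid peroxides. Expect to lose most within four days in ordinary medium, even with vitamin E or N-acetylcysteine. Neither GSH ethyl ester nor γ-glutamylcysteine can be assumed to restore their GSH. A healthy pool conceals this dependence, because wild-type cells partly support the knockouts.

First, prepare medium with **3 mM reduced GSH and 100 µM β-mercaptoethanol**. Dissolve the GSH freshly in water, allowing 0.92 mg per mL of medium, and dilute 55 mM β-mercaptoethanol 1:550. The pairing matters most, as GSH alone permits short-term growth but almost no cloning.

Second, maintain both supplements through sorting, expansion and routine culture. Starting at transfection and refreshing every two to three days are reasonable but untested precautions.

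Third, retain small, late colonies, since knockouts lag behind parental cells even when supplemented. Confirm them by sequencing and immunoblotting. Intracellular GSH should remain depleted, so that measurement alone cannot identify a good medium.

Fourth, judge any alternative medium against the combination by seeding 1,000–3,000 knockout cells per 60 mm dish and counting colonies at days 10 and 17. A four-day assay overstates rescue.

Finally, check how your own line dies, because the evidence covers few lines and other laboratories' findings are mixed. Withdraw the supplements and follow viability and BODIPY C11 oxidation for 96 hours. Compare no addition, the combination, 10 µM vitamin E and 20 µM of the caspase inhibitor Q-VD-OPh, including a ferroptosis-positive control. Expect full rescue from the combination, partial rescue from Q-VD-OPh and none from vitamin E. If peroxides rise and vitamin E rescues, add ferroptosis protection.

These doses are not established optima, and whether β-mercaptoethanol alone suffices is unknown. Do not extend the recipe to GPX4 or xCT knockouts, which do die by ferroptosis.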